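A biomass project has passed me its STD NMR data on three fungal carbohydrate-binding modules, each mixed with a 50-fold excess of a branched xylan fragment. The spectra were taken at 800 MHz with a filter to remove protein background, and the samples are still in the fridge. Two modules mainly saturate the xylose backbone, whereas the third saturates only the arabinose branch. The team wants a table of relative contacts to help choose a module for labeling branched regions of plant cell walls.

Before integrating anything, I must lay each module's off-resonance spectrum over the spectrum of the free fragment. Exchange on and off a protein can broaden the contacting protons so badly that they give no STD, even at 50-fold excess. If that happened to the backbone, normalization would hand arabinose 100% and invent a preference for branches. High field and stacking against aromatic side chains both raise the risk.

I need the free fragment in the same buffer, at 800 MHz and the same temperature. Anything already broad there is undetermined. I also need unfiltered spectra of the mixtures, because the filter suppresses broad lines further. Then I will compare the width and height of every assigned signal, module by module, before picking reporter protons.

Where there is no marked selective broadening, I can calculate (I_off − I_on)/I_off and normalize to the strongest proton. Initial build-up slopes would reduce relaxation bias, although they cannot restore a missing signal.

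Where certain protons broaden severely only with protein, that module gets no percentages. I will mark those protons as probably involved, with unmeasurable STD, and use a second symbol for surviving protons with clear STD. A broadened backbone alongside saturated arabinose would mean that both probably participate. Only residues that stay sharp and lack STD earn "no contact detected." The table will compare numbers among modules that pass, and describe the rest in words.

Exchange would still be an inference, so I will add more fragment or a competitor and see whether the affected lines sharpen. A change of temperature or field offers another test. If all lines are equally broad, I should look at shimming, viscosity or aggregation, since that locates no epitope. I also cannot choose the tightest binder from broadening, which by itself measures neither affinity nor distance.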